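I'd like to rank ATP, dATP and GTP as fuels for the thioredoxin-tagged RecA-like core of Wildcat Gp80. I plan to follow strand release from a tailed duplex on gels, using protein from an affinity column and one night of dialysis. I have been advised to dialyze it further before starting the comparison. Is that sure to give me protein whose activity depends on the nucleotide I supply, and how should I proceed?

Yes, further dialysis makes this construct require added ATP, although no fixed duration has been established. Without that step, the core can unwind with nothing added, roughly as fast as full-length Gp80 does with ATP. Adding ATP can even slow it. A useless nucleotide could therefore look like a good fuel, and your ranking would be meaningless. The activity probably comes from nucleotide retained during purification.

Measure A260/A280, return the protein to fresh cold buffer, and measure again as dialysis proceeds. Expect roughly 1 at the start and roughly 0.6 afterward. That reading cannot tell you what has left or whether all of it is gone, so let the unwinding assay decide when to stop.

Run a 12% SDS-PAGE gel to verify that the core is still there, then compare reactions containing no ATP and 4 mM ATP. If both still release strands, continue dialyzing. Once only the ATP reaction works, rank your three nucleotides using that batch, with a nucleotide-free control on every gel.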